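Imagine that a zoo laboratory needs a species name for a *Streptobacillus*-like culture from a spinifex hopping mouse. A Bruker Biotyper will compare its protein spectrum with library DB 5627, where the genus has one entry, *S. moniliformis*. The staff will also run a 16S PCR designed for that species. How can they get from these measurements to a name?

The library offers only one *Streptobacillus* to match. A score measures resemblance to that entry, so it establishes species only if relatives score poorly. Yet a sister species can reach 2.0. A PCR band requires primer binding, which relatives can also provide. Two positives therefore support only "*Streptobacillus* sp."

Labs differ in what they find, and the error's frequency is uncertain, so sequence several local high scorers with a confirmed control.

Gene sequences do distinguish these species. Name this culture once near-complete 16S and a *groEL*, *recA* and *gyrB* tree agree.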